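A day after transfection, two wells give equally bright luciferase signals. Yet one contains a much more potent variant of the protein driving that reporter. Overexpression has probably pushed both responses to their ceiling, because with less plasmid, or an earlier reading, the gap appears. An oversupplied component can erase the very difference you set out to measure.

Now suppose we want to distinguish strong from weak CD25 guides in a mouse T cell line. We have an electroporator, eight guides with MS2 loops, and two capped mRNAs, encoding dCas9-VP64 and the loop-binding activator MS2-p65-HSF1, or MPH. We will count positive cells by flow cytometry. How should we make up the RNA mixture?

Again we want to see a difference, and again we decide how much protein the cell must accommodate. Be too generous, and the signal may reflect abundance more than quality. Our guides correspond to the two variants, and the component to watch is MPH. You couldn't deduce that, since it has no DNA-binding domain. But delivered in lipid particles to human T cells, excess MPH can activate promoters without a targeting guide, perhaps once all the loops are occupied. If that holds after electroporation, our worst guide could look respectable.

The luciferase remedy needs adapting, because here the fault lies in a proportion, which neither reading early nor diluting everything will change. So begin near 0.8 : 0.00625 : 1 by mass, dCas9-VP64 to MPH to guide. That ratio is borrowed, so hold the other two RNAs constant and vary MPH from the guide's mass down to a thousandth of it, plus zero. At every level, run a targeting guide beside a scrambled MS2-loop guide. Keep the least MPH that gives nearly the widest gap while leaving scrambled cells close to untreated ones.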